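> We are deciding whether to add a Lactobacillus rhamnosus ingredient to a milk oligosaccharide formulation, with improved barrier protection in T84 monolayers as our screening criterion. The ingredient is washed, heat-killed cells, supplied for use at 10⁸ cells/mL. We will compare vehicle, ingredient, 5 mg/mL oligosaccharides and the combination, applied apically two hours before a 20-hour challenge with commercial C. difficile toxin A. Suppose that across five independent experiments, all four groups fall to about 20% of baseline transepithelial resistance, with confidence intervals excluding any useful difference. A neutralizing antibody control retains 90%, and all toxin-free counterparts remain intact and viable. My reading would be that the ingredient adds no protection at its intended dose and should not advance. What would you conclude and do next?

A negative result only counts if the ingredient had a fair chance, so let's trace what reaches the monolayer. Washing removes secreted proteins and acids, and heat killing ends metabolism. What lands on the apical surface is cell bodies with their wall components, unable to ferment the oligosaccharides or make anything new. That would be a poor test of a live probiotic, but washed, killed cells are exactly what we would be buying, and they were used at the intended dose. Nothing we meant to sell was lost in preparation.

They then have two hours to act on the epithelium before toxin arrives, with the chance to bind toxin or sustain a host response afterward. Could they harm the cells and so cancel a benefit? The toxin-free counterparts stay intact and viable, which argues against that. Could the oligosaccharides mask their effect? The ingredient alone fails too.

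Next the toxin enters, inactivates Rho proteins and opens the junctions. A commercial preparation might carry some other damaging material, but neutralizing antibody holds resistance at 90%, so the injury is essentially toxin A's. That control also shows that these monolayers can be protected for the full twenty hours and that our measurement detects it.

The objection with most force is that the challenge might be too severe. Antibody is a strong protector, and a fall to 20% could conceal a brief delay or a slight reduction in effective toxin. That remains possible, and it limits how broadly we word the result. But we chose useful barrier protection under this challenge as the criterion, and five independent experiments exclude it. Softening the challenge until something appears would change the criterion after seeing the answer, with no stated reason to think the milder version more relevant to the product.

So I agree with you, with good confidence. Record that the ingredient at 10⁸ cells/mL gave no useful protection against toxin A in this T84 screen, alone or with the oligosaccharides. Do not advance it, and move on to the next candidate without further experiments.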